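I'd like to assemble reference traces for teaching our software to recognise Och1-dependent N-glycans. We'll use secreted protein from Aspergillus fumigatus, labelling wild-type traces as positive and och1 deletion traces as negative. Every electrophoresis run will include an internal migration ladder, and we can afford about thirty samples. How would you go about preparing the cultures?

Drift between runs would be most people's first concern, but your internal ladder lets you correct it.

What catches my eye is that your labels equate having a capacity with displaying it. Many traits emerge only when the surroundings prompt them, so convenient conditions can turn expected positives into negatives. Zebrafish larvae on a cholesterol-rich diet, for instance, don't consistently show dark, fatty livers until they have fasted for about two days, possibly because fasting redistributes fat.

Your wild type could likewise be a positive with nothing visible. The software would then learn noise, or you'd decide that the glycans were beyond its reach. For this fungus, the revealing condition happens to be rich food. It makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, probably owing to medium-dependent expression.

Grow both strains for three days at 37 °C in one batch of Sabouraud: 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Process uninoculated broth too. Run minimal cultures in parallel, and include a constitutively complemented strain, whose extra peaks there show that the enzyme works once expressed. Label a wild-type trace positive only if it has peaks that the mutant and blank lack and complementation restores.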